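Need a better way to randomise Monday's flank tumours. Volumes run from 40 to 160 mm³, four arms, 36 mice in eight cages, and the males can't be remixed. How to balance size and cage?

Randomise within cages, leaving every mouse where it lives, and constrain the allocation by tumour volume. With four or five mice per cage, each cage gets one mouse from every arm, and the four spare mice go one to each arm, giving nine per group.

On Monday, ear-mark and measure everyone, applying any size exclusions you've set beforehand. Have a script generate 10,000 allocations that follow the cage rule, and score each on how closely the arms match in mean and standard deviation of log volume. Pick one at random from the best few percent and save the seed. Aim for mean volumes within about 10% of each other. If cage sizes are more uneven, just require arm counts within each cage to differ by no more than one.

Without a script, rank the mice within each cage and assign arms using two randomly shuffled 4 × 4 Latin squares, so each arm gets each size rank twice. Set the four spares aside at random first, then allocate them by lot.

If treatment can pass between cagemates, as with microbiome studies or medicated water, assign two whole cages per arm instead, accepting much lower power because cage becomes the experimental unit.

Include baseline log volume and cage in the analysis, and keep whoever holds the callipers blind to the arms.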